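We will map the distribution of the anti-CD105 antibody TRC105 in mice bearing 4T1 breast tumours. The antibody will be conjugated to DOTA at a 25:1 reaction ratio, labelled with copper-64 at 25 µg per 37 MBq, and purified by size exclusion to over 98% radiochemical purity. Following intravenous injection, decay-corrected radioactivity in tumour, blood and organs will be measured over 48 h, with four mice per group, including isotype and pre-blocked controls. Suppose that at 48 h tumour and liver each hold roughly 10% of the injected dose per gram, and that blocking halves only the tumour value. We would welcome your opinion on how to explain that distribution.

What we count is copper-64, so let's follow the copper. After size exclusion, over 98% travels with the antibody. Even if the remaining 2% all went to a liver weighing about a gram, it would supply only roughly 2% of the dose per gram. Starting impurity cannot explain the result, but purity in the vial says little about stability in a mouse.

Could conjugation have sent the antibody to the liver? Heavy DOTA loading can accelerate clearance, but 25:1 is the reaction ratio, and usually only a few chelators attach. Unless blood activity falls unusually fast, this is probably minor.

Now we circulate for two days. Some antibody binds CD105 on tumour vessels, some leaks into the tumour and lingers, and some stays in blood. Blocking halves the tumour value, so roughly 5% per gram is saturable, provided blood levels are comparable. The rest may reflect passive retention, blood or incomplete blocking.

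In the liver, we count some blood and some antibody undergoing normal clearance. But DOTA holds copper imperfectly in vivo. Copper released in circulation or during antibody breakdown passes to proteins such as albumin, metallothionein and superoxide dismutase, and the liver collects it. Some leaves in bile or on ceruloplasmin. Over 48 h, this could plausibly account for a substantial share of the liver signal. Cold antibody will not block it, the isotype carries the same vulnerable label, and decay correction does nothing about it.

We would therefore read the tumour as showing CD105-specific uptake, and the liver as largely nonspecific, probably combining antibody clearance, blood content and copper lost from DOTA. Equal counts do not establish equal amounts of intact TRC105 or equal CD105 expression. To apportion the liver signal, we should run radio-size-exclusion on plasma and liver extracts and compare a more stable NOTA conjugate, which should lower liver activity while preserving tumour targeting.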